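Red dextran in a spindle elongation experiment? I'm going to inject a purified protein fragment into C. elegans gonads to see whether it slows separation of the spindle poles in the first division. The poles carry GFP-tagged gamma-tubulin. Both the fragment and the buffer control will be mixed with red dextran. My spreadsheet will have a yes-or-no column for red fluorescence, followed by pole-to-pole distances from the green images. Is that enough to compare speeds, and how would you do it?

Yes, that design works. Dextran causes trouble in early C. elegans embryos when it serves as an intensity reference after the nuclear envelopes break down. It accumulates in the spindle region at that stage, so a protein signal divided by it shows too little enrichment.

Your red column only says yes or no. An embryo containing dextran received injected material, wherever in the cell the dextran ends up. Your speeds come from positions in the green channel, and red intensity never enters the calculation. The ordinary procedure applies:

1. Prepare the fragment and control mixtures with the same buffer and dextran concentration, so that the fragment is the only difference.
2. Inject similarly aged adults and give both groups the same recovery time for the material to reach their embryos.
3. Mount the embryos and take a red snapshot. Enter yes for those clearly brighter than an uninjected embryo, and keep those for analysis.
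4. Film the green poles from before they begin their anaphase separation until the spindle stops lengthening. Hold the temperature and frame interval constant across groups, and collect enough focal planes to keep both poles in view.
5. Locate the centre of each pole in every frame and calculate the distance between them in micrometres. Include the difference in depth if the spindle is tilted.
6. Plot distance against time and fit a slope over the elongation phase, using one rule to define that phase in all embryos. The slope is the separation speed.
7. Compare speeds between fragment and buffer groups. Record each embryo's mother and account for that grouping, because siblings share an injection.

If the spindle area looks bright in a red snapshot taken during mitosis, that embryo is simply another yes. Keep the dextran in both mixtures and run the experiment as planned.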